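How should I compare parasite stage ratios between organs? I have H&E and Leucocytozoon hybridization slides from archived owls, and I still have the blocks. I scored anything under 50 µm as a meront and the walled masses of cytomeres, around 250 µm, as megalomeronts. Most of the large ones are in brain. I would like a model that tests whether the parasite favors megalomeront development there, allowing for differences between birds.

Walled masses like yours can form in two ways. One parasite may enlarge a single host cell, or many ordinary meronts may fill a vessel whose wall then resembles a capsule. Your size rule turns each filled vessel into one megalomeront and drops all its meronts, which could create the entire brain effect. Hybridization cannot separate the two.

Rescore before modeling. Cut serial 2 µm sections, alternating H&E with alpha-smooth muscle actin staining, and use normal vessels as positive controls. Score a mass as an intravascular cluster when wall labeling agrees with vascular anatomy, meaning an inner cell lining, erythrocytes behind an intact wall, and branches. Actin alone can mislead because capsules may contain myofibroblasts. Score a megalomeront only when you find one enlarged cell with its giant nucleus. Mark the remainder undetermined.

Then fit a binomial mixed model of confirmed megalomeronts versus single meronts, with organ fixed and bird random. Report clusters separately, stating that the ratio omits their meronts. These criteria remain unvalidated, so rerun with the undetermined masses assigned each way.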